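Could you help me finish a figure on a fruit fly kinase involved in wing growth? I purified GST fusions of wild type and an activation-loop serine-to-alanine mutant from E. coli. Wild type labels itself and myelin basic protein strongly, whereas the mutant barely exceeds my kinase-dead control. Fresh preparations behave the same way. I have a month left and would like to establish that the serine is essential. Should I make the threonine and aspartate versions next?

Each band on your gel is produced by a kinase joined to GST, so it reflects the mutation and the partner together. GST dimerizes and may exaggerate a small defect, while MBP may stabilize a marginal protein. Wild type can work with either, so it cannot warn you, and fresh preparations carry the same partner.

Spend the month on a second tag before any new substitutions.

1. Purify wild type, mutant and kinase-dead protein in parallel as GST and MBP fusions, with independent preparations.
2. Cleave and remove the tag from a portion of each, remembering that folding differences may persist.
3. Measure autophosphorylation and substrate phosphorylation at equal kinase molarity, within the linear range.
4. For each format, calculate (mutant rate − dead rate) / (wild-type rate − dead rate).

If every value is near zero, call the serine required in vitro. If formats differ by more than preparations do, report a construct-dependent effect and examine aggregation, stability and loop phosphorylation. Evidence on how often tags change a verdict is thin, but this will check your own kinase.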